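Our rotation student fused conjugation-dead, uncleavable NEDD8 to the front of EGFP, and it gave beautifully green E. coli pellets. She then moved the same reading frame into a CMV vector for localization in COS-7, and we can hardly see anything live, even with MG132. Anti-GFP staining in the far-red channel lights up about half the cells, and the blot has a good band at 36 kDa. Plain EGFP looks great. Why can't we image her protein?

She is probably making full-length protein with a dark EGFP. The band and staining show that transfection and expression work, but antibodies detect GFP whether or not its chromophore has formed.

My first suspect is the junction. Uncleavable NEDD8 joined directly to EGFP's N-terminus can be bright in E. coli yet nearly dark in mammalian cells, probably through impaired folding or maturation, so MG132 adds protein but little fluorescence. If she has no linker, insert one of about eight residues, and try a flexible 10 to 15 alongside. The linked fusion may still be degraded quickly, so check it in COS-7 after two to three hours with the ubiquitin E1 inhibitor MLN7243 at 10 µM, comparing fluorescence with band intensity.

Also sequence the whole insert from the actual prep she transfected, especially if she used PCR. If it has a mutation, pick another clone or reclone. If it is correct and already has a linker, try 30 °C overnight or superfolder GFP to help folding.

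There could also be less protein than you think, since antibodies amplify weak signals and pellets concentrate them. Blot her lysate beside a dilution series of the plain EGFP lysate. Similar amounts confirm a dark protein, whereas a much weaker band points to turnover or expression, so check that she included a Kozak sequence.

Meanwhile, the far-red staining can give her provisional localization, though misfolded GFP could distort it. If the fusion stays dark, use HA-tagged NEDD8 and immunofluorescence.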